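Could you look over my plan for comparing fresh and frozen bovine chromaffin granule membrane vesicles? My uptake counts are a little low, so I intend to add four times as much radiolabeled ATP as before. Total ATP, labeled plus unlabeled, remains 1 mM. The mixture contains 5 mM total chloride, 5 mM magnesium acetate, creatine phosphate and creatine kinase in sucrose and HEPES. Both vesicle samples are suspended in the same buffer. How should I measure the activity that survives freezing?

Go ahead with a direct comparison in your present buffer.

Chloride needs retuning when the ATP concentration changes, because more ATP moves the optimum upward. Above that optimum, uptake can collapse even though much of the membrane potential remains. Your total ATP, however, stays at 1 mM. Extra label changes only the specific activity, and 5 mM chloride is still the appropriate choice. Your recipe also contains none of the sulfate, phosphate or phosphoenolpyruvate that would suppress transport.

Run fresh and frozen samples in triplicate with equal amounts of membrane protein. Use a short time course to choose an incubation during which uptake is linear for both. Give each sample its own concanamycin blanks containing the new amount of label, since background counts will rise too.

Subtract the blanks, then divide by the new specific activity, the incubation time and the protein mass. The percentage of activity retained is 100 × frozen rate / fresh rate. You can read a reproducible decrease as an effect of freezing and thawing.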